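An analyst who sees no separate free-DNA peak naturally assumes that lipid nanoparticles have enclosed all their plasmid. Yet under capillary electrophoresis conditions that work for mRNA, free plasmid travels with the particles. Two populations give one peak, and encapsulation looks complete.

Similarly, a fast gel band suggests that a self-cleaving DNA has cut itself. Salt can instead fold intact strands into compact shapes that reach the same spot, inflating apparent activity. Both readings trust one coordinate to identify a species.

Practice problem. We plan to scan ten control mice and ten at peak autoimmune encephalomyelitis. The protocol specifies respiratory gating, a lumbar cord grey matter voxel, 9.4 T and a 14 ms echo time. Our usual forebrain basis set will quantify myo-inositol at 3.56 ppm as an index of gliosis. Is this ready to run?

Match the parts:

| Case | Coordinate | Expected | Also present |
|---|---|---|---|
| Capillary | Arrival time | Particles | Free plasmid |
| Gel | Distance | Cut DNA | Folded DNA |
| Cord | Chemical shift | Myo-inositol | Glycine |

The pattern predicts too much myo-inositol. The proportions must be learned separately: healthy lumbar grey matter has glycine/creatine near 0.8 and myo-inositol/creatine near 0.45. Glycine appears to dominate the peak, so an increase in disease is more plausibly glycine and does not demonstrate gliosis.

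The plan needs revising. Unlike the DNA species, these metabolites can't be physically separated during measurement, so:

- Include both in a sequence-matched basis from the start, and fit to 4.2 ppm.
- Reject water linewidths above about 28 Hz.
- Accept Cramér-Rao bounds up to about 15%, calling myo-inositol's change undetermined if most animals fail.
- Add astrocyte and microglial staining for any claim of gliosis.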